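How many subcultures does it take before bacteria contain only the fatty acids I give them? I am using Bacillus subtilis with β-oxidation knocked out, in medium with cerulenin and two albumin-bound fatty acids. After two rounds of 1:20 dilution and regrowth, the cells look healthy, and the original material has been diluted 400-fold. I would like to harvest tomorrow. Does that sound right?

Run GC/MS on fatty acid methyl esters at each passage, and harvest when the native species are undetectable or low enough for your purpose. Look for chains missing from your feed, typically the iso-branched ones and anteiso-17:0.

Your 400-fold figure is the most favorable outcome possible. It holds only if synthesis shut off entirely the moment the drug arrived, and healthy growth cannot tell you whether that happened. Allow five to eight passages for the cells to adapt and lose their native chains. Evidence for that range is limited to one strain and medium, so trust your measurements over the count.

Keep transferring 1:20 at an OD600 of 0.8–1.0, with fresh cerulenin from a batch you have titrated. Each time, also inoculate medium containing the drug but no fatty acids. Growth in that tube means inhibition has failed, though a clear tube cannot rule out slight synthesis. Recheck the drug if native peaks stop shrinking, and analyze the harvest as well.

If you must collect tomorrow without analysis, report the passage count and say that the remaining native content is unknown.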